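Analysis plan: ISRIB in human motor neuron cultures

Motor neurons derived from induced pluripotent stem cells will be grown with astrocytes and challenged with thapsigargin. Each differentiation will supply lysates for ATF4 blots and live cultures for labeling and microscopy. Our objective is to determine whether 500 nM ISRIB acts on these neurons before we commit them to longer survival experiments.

**Rationale.** ATF4 will not serve as the sole endpoint. In rat cortical neurons under 100 nM thapsigargin, this ISRIB dose partly relieves translational repression but largely spares ATF4, which it suppresses in surrounding non-neuronal cells and HEK293 cells. That evidence is limited, other laboratories' findings are mixed, and human neurons may differ, so we will measure both outputs across a thapsigargin titration.

**Groups.** We will compare vehicle, stressor, stressor with ISRIB, and stressor with 2 µM GSK2606414. The PERK inhibitor is expected to suppress neuronal ATF4 and will be analyzed as a distinct intervention. Parallel HEK293 cultures will validate the ISRIB.

**Endpoints.** The primary endpoint is neuronal translation after five hours, measured by click detection of a 30-minute, 50 µM homopropargylglycine pulse in methionine-free medium, with a cycloheximide control. Background-subtracted nuclear ATF4 will be stratified by MAP2 status at 6 and 24 hours.

**Decision.** Within each differentiation, reversal equals (stressor − stressor with drug)/(stressor − vehicle). Reproducible translational recovery will establish activity. If ATF4 also persists, we will call that activity selective, without inferring a survival benefit.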